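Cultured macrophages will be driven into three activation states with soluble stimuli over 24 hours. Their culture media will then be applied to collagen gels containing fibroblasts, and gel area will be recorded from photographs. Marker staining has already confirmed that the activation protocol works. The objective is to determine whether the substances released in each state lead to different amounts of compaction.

The analysis will centre on what the cells secrete during the first day. Conventional collection after a washout avoids the stimuli, but also discards the early M1 release of TNF-α, IL-1β and IL-18. Factors such as IL-8, MCP-1 and TGF-β persist, so later media can all look active yet fail to differ. Using early medium alone is also inadequate, because LPS/IFN-γ affects compaction directly.

1. We will harvest medium at 24 hours, centrifuge it and store it at −80°C. Cells will receive stimulus-free medium for another harvest at 48 hours.
2. Both harvests, from at least three independent batches, will be assayed for those six factors, IL-12 and the polarising cytokines. We will include IL-6 if the macrophages are primary cells.
3. If the cytokines that separate the states persist, the later harvest may serve. Otherwise, we will reconstruct each state's mean early profile with recombinant factors in fresh medium, omitting the stimuli.
4. Each set of stimuli will be incubated in cell-free medium for 24 hours to allow for decay.
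5. Polymerised gels will be assigned to plain medium, early harvest, stimuli only, reconstruction only, or reconstruction with stimuli.
6. Serum will be equal within comparisons. Reconstructions will be tested at 2.5% and 10%, with preference given to 2.5% because serum promotes compaction and can hide effects.
7. At 24, 48 and 72 hours, we will calculate percentage compaction as 100 × (1 − area/initial area). Differences may emerge only late.

Interpretation depends on reconstruction with stimuli behaving like the early harvest. Disagreement will prompt a search for missing factors or wrong active doses. Given agreement, contrasts among the reconstructions alone will estimate the secreted effect. Comparing early harvest with stimuli only will show whether carryover could account for its activity.

Support for this design is narrow, which makes the timing check essential. Our claims will exclude vesicles, lipids, unmeasured proteins and two-way signalling between the cells.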